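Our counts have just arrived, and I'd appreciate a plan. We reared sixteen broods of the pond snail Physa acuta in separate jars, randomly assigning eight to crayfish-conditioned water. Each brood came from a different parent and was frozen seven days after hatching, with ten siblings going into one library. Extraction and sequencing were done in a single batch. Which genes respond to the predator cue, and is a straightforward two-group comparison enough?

Yes, a two-group comparison fits this design. Age-matched broods need extra care in animals such as juvenile Daphnia, which shed their cuticle at each instar. There, broods of one age can occupy different molt sub-stages, and an uneven spread across treatments can imitate a cue response. One then measures premolt markers and compares broods at matching phase. Your animals are snails, which do not molt, so there is no molt phase to match or adjust for.

1. Treat each jar as one replicate, giving eight per treatment. The ten siblings in a library do not count separately.
2. Check read depth, mapping rate, RNA quality and sample labels. Remove a library only for a documented technical failure.
3. Filter out barely expressed genes, for example by requiring at least ten reads in at least eight libraries.
4. Inspect a principal component plot of variance-stabilized counts for outliers or possible swaps. With a single processing batch, you need no batch term.
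5. Fit the raw counts in DESeq2 with `~ treatment`, making plain water the reference level, and use the standard Wald test.
6. Apply the Benjamini-Hochberg correction at a false discovery rate chosen beforehand, such as 5%. Report shrunken log2 fold changes alongside the adjusted p-values.
7. Plot the leading genes jar by jar to confirm that no single brood drives a result. For any enrichment analysis, use the genes you tested as the background.

If a chitin synthase appears among the hits, treat it like any other candidate. Snails use chitin in structures including the shell and radula, and adjusting for that gene could remove part of the response you want. You can read the final list as the expression differences caused by rearing in crayfish water, measured at seven days of age.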